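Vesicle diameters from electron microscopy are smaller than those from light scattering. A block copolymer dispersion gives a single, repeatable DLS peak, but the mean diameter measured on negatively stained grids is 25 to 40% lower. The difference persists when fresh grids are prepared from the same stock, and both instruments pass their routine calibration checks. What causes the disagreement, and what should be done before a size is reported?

The likeliest cause is that the two methods measure different averages of the same population, with drying adding to the gap. A difference of 25 to 40% is common for vesicles and need not mean that either result is wrong.

The main contributions, in likely order, are these:

1. DLS weights by scattered intensity, which strongly favours larger vesicles, whereas microscopy counts each once. A single peak can still be broad. Reweight the microscopy histogram to compare them, using roughly the fourth power of diameter for small, thin shells and including the shell form factor above about 100 nm.
2. Drying and staining can shrink or buckle vesicles, although flattening can also widen them. Fresh grids reproduce the same artefact. Folds and cup shapes reveal collapse, and cryo-TEM avoids it.
3. DLS includes the hydrated corona, which is poorly defined in stain. This typically adds several nanometres per side and matters most for small vesicles.
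4. Sampling or measurement conditions can bias either result. Large vesicles may wash off grids or be excluded as overlaps, while a few clusters can inflate the DLS size. Image fields systematically and check that the DLS size holds across a dilution series.

Start by measuring at least 300 vesicles across several grid squares and reweighting that histogram, since existing images may be enough. This is safer than converting DLS to a number distribution, which magnifies fitting errors. If the result approaches the DLS value after allowing for the corona, the disagreement is explained. If a substantial gap remains, use cryo-TEM, or SAXS with a sufficiently low q range, to size the hydrated vesicles.

Report the DLS z-average as a hydrodynamic diameter, with the PDI, concentration, medium, temperature and angle. Alongside it, give the number-average microscopy diameter, standard deviation, particle count and stain. If only one size in dispersion is required, use the clearly labelled DLS value.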